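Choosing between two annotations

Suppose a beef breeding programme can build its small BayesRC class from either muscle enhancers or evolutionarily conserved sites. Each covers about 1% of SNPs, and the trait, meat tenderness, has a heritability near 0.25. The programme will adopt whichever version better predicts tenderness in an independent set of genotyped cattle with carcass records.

Effect counts can mislead when used to judge where causal variants lie, since BayesRC can fit many tiny effects beyond even a perfect annotation in simulated cattle. This programme is choosing on predictive performance, which can be measured whether or not those counts are correct. The standard comparison therefore applies.

Train both versions on the same animals and calculate breeding values for the independent set. Correlate each version's predictions with tenderness records adjusted for fixed effects, and adopt the annotation that gives the higher correlation.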